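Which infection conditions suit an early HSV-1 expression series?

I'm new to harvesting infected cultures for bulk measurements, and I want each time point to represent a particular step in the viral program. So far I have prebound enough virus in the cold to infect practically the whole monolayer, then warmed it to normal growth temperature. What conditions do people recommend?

Move your cold-bound cells rapidly to 39°C instead of 37°C, and keep them there throughout. That narrows expression onset most. Controlling entry alone, even nuclear entry, leaves cells out of step, apparently because much of their variation develops afterward. Next, choose an MOI around 20: doses beyond those needed to infect everything still reduce the wait from first to median onset. Run time-matched mocks equally warm. Evidence is largely limited to a heat-responsive reporter in Vero cells, so check a native viral gene's cell-to-cell timing at both temperatures yourself.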